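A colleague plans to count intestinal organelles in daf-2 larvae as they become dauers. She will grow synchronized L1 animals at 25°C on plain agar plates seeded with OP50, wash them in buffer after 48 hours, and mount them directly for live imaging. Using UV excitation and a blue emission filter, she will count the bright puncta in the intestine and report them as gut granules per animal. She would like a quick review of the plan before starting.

Her reading of the puncta is sound. There is a situation in which calling bright spots gut granules goes wrong, and it involves this same strain at this same age. When daf-2 larvae eat C1-BODIPY-C12 from L1 at 25°C, the structures that shine with the dye in the new dauers are mostly lipid droplets. That pattern persists in a glo-4 background, where gut granules are missing, and anyone analysing such images should keep the spots and score them as droplets.

Her animals, however, go from plain plates to the slide without meeting any dye. Blue intestinal puncta under UV excitation come from the gut granules' own autofluorescence. Where a fluorescent fatty acid would have accumulated has no bearing on that signal, and she does not need an extra mutant strain to interpret it.

She should image the living animals at the same time point, hold the exposure and detection threshold constant, and count the blue puncta as gut granules, just as she proposes.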